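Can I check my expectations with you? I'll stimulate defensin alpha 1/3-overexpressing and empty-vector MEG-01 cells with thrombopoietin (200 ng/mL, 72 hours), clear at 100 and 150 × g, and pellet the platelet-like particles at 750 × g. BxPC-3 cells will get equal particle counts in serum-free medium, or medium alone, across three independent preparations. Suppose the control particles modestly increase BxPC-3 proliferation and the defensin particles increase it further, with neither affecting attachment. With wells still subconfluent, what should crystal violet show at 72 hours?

Crystal violet stains attached biomass, so I'd expect the least signal with medium alone, modestly more with control particles, and the most with defensin particles. With attachment unchanged and the wells subconfluent, extra proliferation should translate into extra stain.

I do wonder how well particles from a leukaemic line stand in for blood platelets, since their cargo and receptors can differ. But for that to change the prediction, we'd have to be inferring their effect from what real platelets do, and we aren't. Your supposition concerns these particles themselves, and they are what goes into the wells. Both kinds also come from the same parent line, are prepared identically and are added in equal numbers, so their origin doesn't favour either group. It would only matter for a later claim about platelets in patients.

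So your expectation holds. Subtract the blank, express each preparation relative to its medium-only wells, and treat the three preparations as your replicates. Absorbance should rank defensin particles first, empty-vector particles second and medium alone last.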